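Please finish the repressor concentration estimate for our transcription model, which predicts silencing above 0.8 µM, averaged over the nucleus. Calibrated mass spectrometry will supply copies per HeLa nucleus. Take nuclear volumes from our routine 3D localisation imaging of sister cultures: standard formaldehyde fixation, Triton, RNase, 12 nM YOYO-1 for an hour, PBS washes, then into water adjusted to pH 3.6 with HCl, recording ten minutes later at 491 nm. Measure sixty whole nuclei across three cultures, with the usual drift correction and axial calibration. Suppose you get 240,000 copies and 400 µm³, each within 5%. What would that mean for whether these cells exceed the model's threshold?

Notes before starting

Dividing 240,000 copies by Avogadro's number and 400 femtolitres gives 1.0 µM. Two independent 5% errors combine to about 7%, and even pushing both the wrong way leaves 0.90 µM. The concentration reaches 0.8 µM at a volume of roughly 500 µm³, so the question is whether the living nuclei could be that large. They would only need to have lost 20% of their volume in preparation, or about 7% along each axis.

HeLa stocks vary in chromosome content and nuclear size, but sister cultures take care of that, and sixty nuclei should sample the cell cycle reasonably. Drift and axial distortion are already corrected. YOYO-1 lengthens DNA by intercalating, though at 12 nM in crosslinked chromatin I doubt it moves the nuclear boundary much.

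What I cannot dismiss is the object being measured. It has been fixed, extracted with detergent, stripped of RNA and left in almost salt-free acid. That medium suits the dye's binding and blinking, but chromatin is a charged gel, and formaldehyde does not make it rigid. At pH 3.6, protein carboxylates become substantially protonated, leaving more positive charge to neutralise DNA and favour compaction. Removing salt can drive swelling instead, so I cannot be sure of the net direction, although shrinkage on top of fixation and extraction is quite plausible. Ten minutes is ample for either. All sixty nuclei would share the distortion, so the 5% figure says nothing about it, while the copy number is meant to describe the living cell.

I would report 1.0 µM as a nominal value for the processed nuclei and leave the threshold question unresolved. I am fairly sure the preparation could shift volume by enough to matter, without knowing that it has. I will measure live sister-culture nuclei in growth medium by axially calibrated confocal imaging with a gentle nuclear marker, and use that volume instead. Only a mean clearly below 500 µm³ would justify saying these cells exceed the model's threshold.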